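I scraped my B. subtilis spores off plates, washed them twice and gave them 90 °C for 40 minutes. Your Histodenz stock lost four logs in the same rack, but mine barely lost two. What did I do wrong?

Probably nothing. Two logs in 40 minutes is a D value of about 20 minutes if killing is log-linear, against 10 for the Histodenz stock, and both are plausible for B. subtilis at 90 °C.

Most likely the difference is purity. Lightly washed spores survive wet heat better than gradient-purified ones from the same harvest, especially when grown on plates. Leftover debris or protein may protect them, though the cause is uncertain.

Plate-grown spores are also often more resistant than liquid-grown ones, and strain, sporulation temperature and minerals all matter. If the stocks need to agree, sporulate the same strain under the same conditions and purify both alike. If you keep using twice-washed spores, measure their own kill time.

Next comes clumping, since two washes leave plenty of sticky debris. A clump gives a colony until its last spore dies, which hides some of the kill. Check under phase contrast, and if you see aggregates, wash daily in cold water for several days until you have over 95% free, bright spores. Diluting in 0.01% Tween 80 also helps, though dispersing clumps may not close the gap.

Uneven heating is less likely in a shared rack, but a droplet in the lid can supply 1% survivors. Use matching tubes and volumes, submerge them fully and chill on ice afterwards.

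To settle it, put half your prep through Histodenz, layering spores in 20% over 50% and spinning at about 15,000 g for 10 minutes. Wash the pellet well, then heat both halves and the reference stock at the same spore count, sampling at 0, 20, 40 and 60 minutes. If the gap survives cleaning, you simply have a more resistant batch.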